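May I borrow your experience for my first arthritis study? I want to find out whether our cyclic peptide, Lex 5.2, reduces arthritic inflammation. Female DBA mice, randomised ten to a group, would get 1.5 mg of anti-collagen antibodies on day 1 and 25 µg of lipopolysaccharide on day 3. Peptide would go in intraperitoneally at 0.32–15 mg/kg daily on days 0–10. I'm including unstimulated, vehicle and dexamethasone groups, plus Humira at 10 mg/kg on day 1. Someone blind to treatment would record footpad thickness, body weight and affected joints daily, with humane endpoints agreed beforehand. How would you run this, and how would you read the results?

My first thought concerns timing: could peptide given on day 0 simply prevent the model from starting? A 20 g mouse receives about 6–300 µg per dose, or roughly 4–200 nmol if I assume 1.5 kDa, against 10 nmol of antibody. Neutralisation is numerically possible at higher doses, but would require specific binding that I have no reason to expect. The antibodies are preformed, so there is no immune priming to block, and they persist for days, whereas small peptides usually clear within hours. If the peptide dampens complement, neutrophils or the response to lipopolysaccharide, that is anti-inflammatory activity. Direct lipopolysaccharide binding would concern me mainly if it were strongly cationic and amphipathic.

I also wonder about Humira. The dose is about 1.3 nmol, far above the amount of TNF, and should persist through much of the study. However, it was made against human TNF and is a less dependable blocker in ordinary mice, so I would let dexamethasone decide whether the model responds to treatment.

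I would run this as planned, separating the day 3 peptide and lipopolysaccharide injections by a few hours. I would expect brief weight loss after lipopolysaccharide, with swelling from roughly days 4–6 that peaks around days 8–11. Provided vehicle mice develop arthritis and dexamethasone suppresses it, I would read a dose-related fall in each mouse's cumulative swelling and joint count, without extra weight loss, as reduced arthritic inflammation under preventive dosing. Claiming treatment of established disease would take a follow-up with dosing begun after swelling appears.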